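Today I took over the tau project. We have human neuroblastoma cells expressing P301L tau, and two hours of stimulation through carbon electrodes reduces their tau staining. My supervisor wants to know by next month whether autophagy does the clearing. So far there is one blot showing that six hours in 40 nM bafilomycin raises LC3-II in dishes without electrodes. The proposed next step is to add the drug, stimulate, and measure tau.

What would I conclude if tau still fell? I'd want to say that autophagy is unnecessary, but that requires a working block while the electrodes are on. Our blot doesn't address that. Stimulation can bring LC3-II in bafilomycin-treated cells most of the way down to vehicle levels, so I could discard the right pathway on the strength of an irrelevant control.

My first job, then, is to measure the block during stimulation. I'll cross vehicle and 40 nM bafilomycin with sham and stimulation in the tau line, using independent repeats. If there are enough electrodes, I'll include the empty-vector line, since tau overexpression might alter the response.

The drug goes in at 9:00 and stays in. Stimulation runs from 13:00 to 15:00, and everything gets harvested at 15:00. I mustn't leave dishes to recover, because LC3-II could climb again and make the block look unbroken.

I'll probe the same lysates for tau, LC3-II, and a loading control for normalization. I'll add p62 as backup, though its change may be too small to see. First I need a clear drug-induced LC3-II rise in the shams. Then I'll compare the two bafilomycin groups and divide the drug-minus-vehicle gap with stimulation by the same gap with sham.

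If that comes out around one, continuing tau loss really does argue against autophagy. If it is much lower than one, beyond our noise, I can't make that claim. Nor would I know whether degradation had restarted, autophagosome production had slowed, the drug had been spoiled, or the cells were hurt.

I would then check viability, probe lysosomal pH, and try drug medium stimulated without cells on fresh dishes. After that I could change the dose, use lysosomal protease inhibitors, or deplete ATG7, rechecking each with the current on. Those are only reasoned options, and the concern itself has little replication behind it. Our cells may be unaffected, which these four groups will reveal.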